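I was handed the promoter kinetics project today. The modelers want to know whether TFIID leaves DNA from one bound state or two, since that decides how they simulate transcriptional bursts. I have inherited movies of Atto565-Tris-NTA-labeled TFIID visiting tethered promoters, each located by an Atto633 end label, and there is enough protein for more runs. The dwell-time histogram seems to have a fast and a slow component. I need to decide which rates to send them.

First I must repeat the measurement with the Atto633 cut off. It reportedly attracts this protein label, so either component could be dye sticking, right at the promoters where background subtraction cannot help. Bleaching would leave its remains there. I'll put a unique NdeI site near the labeled primer's 5′ end, map, digest, wash, drop still-fluorescent spots, and then inject TFIID. That report is only qualitative, so I'll also compare cut and uncut mutant promoters, using labeled protein and free label. The modelers will get rates from cleaved templates.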